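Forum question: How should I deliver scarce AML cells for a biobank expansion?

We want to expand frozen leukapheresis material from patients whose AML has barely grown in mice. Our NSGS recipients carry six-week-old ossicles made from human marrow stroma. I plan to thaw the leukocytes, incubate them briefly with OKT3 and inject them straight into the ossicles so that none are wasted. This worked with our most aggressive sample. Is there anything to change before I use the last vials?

Best answer: Inject intravenously. OKT3 alone can fail after local injection, letting patient T cells cause graft-versus-host disease before slow AML establishes. Your aggressive sample may have suppressed or outcompeted them. Circulating AML colonizes ossicles about as well, even without irradiation.

Incubate with 1 µg OKT3 per million cells for 15–30 minutes, then give 0.4–1.0 million cells per mouse, unwashed. If you must inject locally, physically remove T cells first.

Evidence is thin and results differ between labs, so check monthly blood for human CD3 in a weak sample before committing the rest.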